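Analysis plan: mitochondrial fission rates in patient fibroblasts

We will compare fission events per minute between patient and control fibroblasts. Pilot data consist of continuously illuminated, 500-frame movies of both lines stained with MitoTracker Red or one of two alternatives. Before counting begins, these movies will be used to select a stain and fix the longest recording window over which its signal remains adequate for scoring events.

Stain and window will be chosen from mitochondrial signal. Illumination can shift dye into the endoplasmic reticulum, where its fluorescence sustains or raises whole-cell intensity, favoring leaky stains and overlong windows.

We will rethreshold every frame, verify that masks exclude reticulum, and plot background-subtracted mask intensity, normalized to frame one, alongside the whole-cell equivalent. Off-target signal (the background-subtracted cytoplasm-to-mitochondria ratio) and mitochondrial width will be scored separately. Counting will end at 20% mitochondrial signal loss or 25% widening, whichever comes first. Because this masking is unvalidated, we will recheck our choices at neighboring thresholds.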